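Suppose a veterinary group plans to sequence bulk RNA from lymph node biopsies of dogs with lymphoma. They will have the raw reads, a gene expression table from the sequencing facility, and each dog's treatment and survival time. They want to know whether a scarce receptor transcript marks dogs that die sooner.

Quantify the reads with two pipelines, naming one as primary before seeing outcomes. Expression values depend on both reads and processing, so hazard ratios inherit both. For human LHFPL5 in TCGA, changing sources reorders patients and can change significance. Whether that extends to weak canine genes is unsettled, and one table cannot show it.

As a practical check, compute z = (log expression − mean)/SD for each source in the same dogs, then fit identical Cox models. Report both hazard ratios with 95% intervals, the Spearman correlation and the fraction crossing the median. If conclusions differ, keep the primary estimate and call it source-sensitive.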